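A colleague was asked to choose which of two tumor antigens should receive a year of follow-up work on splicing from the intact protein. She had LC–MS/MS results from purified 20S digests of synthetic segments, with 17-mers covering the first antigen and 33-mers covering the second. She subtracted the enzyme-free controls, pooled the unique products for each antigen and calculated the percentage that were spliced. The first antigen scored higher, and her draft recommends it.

Product lists like these arise as the proteasome cuts a substrate and occasionally joins two pieces. Pieces from either end need just one cut, are plentiful and probably feed splicing preferentially. About half of the distinct products retaining an end tend to be spliced, compared with roughly an eighth of the others. Dividing an antigen into 17-mers creates many ends that the intact protein lacks. The first antigen could thus have won through substrate length alone, although the 33-mers offer more possible pairings.

The recommendation should wait for a reanalysis.

First, she should choose a common early time point, such as two hours, and keep her control subtraction. She must also inspect the undigested segments for synthesis faults, especially deletions, and discard products with the same junctions. Such mimics are released by the enzyme, so her controls cannot rule them out.

Second, she should classify every product as terminal or internal, according to whether it contains its segment's first or last residue in either partner. Ambiguous placements need a flag.

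Third, she should express each segment's share as wT + (1 − w)I, with w the proportion of products that are terminal, T their spliced fraction and I the internal spliced fraction. Plotting these by length will show whether the first antigen's lead comes mainly from a larger w.

Fourth, she should rank the antigens on I, the better approximation to protein degradation, and resample whole segments for uncertainty. This may remove over two thirds of her spliced identifications. If too few remain, she needs long segments of matched length for both antigens, which would also separate sequence from length.

Finally, she should confirm the products driving the choice with independently synthesized segments. The terminal and internal pattern is unconfirmed in whole proteins, so digesting the intact antigens, if feasible, is a sensible check before committing the year.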